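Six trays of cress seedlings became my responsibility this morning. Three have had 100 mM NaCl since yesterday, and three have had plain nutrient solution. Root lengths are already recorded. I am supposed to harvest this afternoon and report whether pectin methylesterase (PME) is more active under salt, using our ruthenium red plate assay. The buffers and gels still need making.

I should pour two kinds of gel, one with 100 mM NaCl added and one with water. A single kind could hide the answer, because salt seems to speed up existing PME, and that stimulus is lost on extraction. I'll grind in buffer with 500 mM KCl instead of NaCl, then compare identical aliquots across both gels. Bigger halos with NaCl would mean direct stimulation. I can't assume intact cress behaves likewise, so I'll save tissue from every tray for 2F4 dot blots, looking for more de-esterified pectin after salt.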